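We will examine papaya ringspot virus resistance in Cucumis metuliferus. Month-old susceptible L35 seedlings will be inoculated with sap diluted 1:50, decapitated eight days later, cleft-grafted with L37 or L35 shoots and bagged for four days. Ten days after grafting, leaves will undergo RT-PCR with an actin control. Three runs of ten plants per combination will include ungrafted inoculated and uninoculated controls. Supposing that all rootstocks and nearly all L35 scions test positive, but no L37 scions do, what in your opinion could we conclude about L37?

If L37 were wrongly called resistant, the likeliest unseen cause would be a graft union that delivered no virus. Actin verifies the RNA, and positive rootstocks verify the source, but neither tests the junction. However, nearly all L35 scions become infected after identical surgery, so wounding and healing time cannot generally be blocking passage. The failure would have to be specific to L37 unions and affect essentially all thirty across three runs. That is unlikely between lines of one species in a readily grafted family, particularly if the scions grow comparably after unbagging.

Alternatively, L37 might merely accumulate virus slowly, since healing uses up part of the ten days. A delay of several days could hide later infection, but uniformly negative results by sensitive RT-PCR, beside positive L35 scions, would still represent a real difference in susceptibility. Retesting new growth two or three weeks later would show how durable it is.

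The reasonable conclusion is that L37 resists systemic infection by this isolate over the period tested, even when grafted onto an infected rootstock. Because grafting bypasses leaf inoculation, the resistance is more than a barrier to mechanical entry. The result does not distinguish blocked replication from restricted movement, or establish complete immunity.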